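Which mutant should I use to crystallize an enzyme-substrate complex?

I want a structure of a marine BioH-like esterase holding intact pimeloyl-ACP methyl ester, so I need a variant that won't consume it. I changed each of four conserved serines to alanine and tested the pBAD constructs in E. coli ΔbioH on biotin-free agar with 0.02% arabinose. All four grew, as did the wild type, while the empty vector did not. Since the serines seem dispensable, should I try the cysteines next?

Keep the serine mutants, because the one you need may be among them. E. coli gets by on a few hundred biotin molecules per cell, and your arabinose raises expression roughly fiftyfold over the basal level on glycerol. With that much protein, even an enzyme missing its nucleophile may support growth. Retest without inducer before choosing a construct.

1. Make M9 agar with 0.2% glycerol, 0.05% vitamin-free Casamino acids and your antibiotic. Glycerol allows a little expression from pBAD.
2. Divide it into three batches. Add 0.1 U/mL avidin to the first to capture stray biotin. Give the second the same avidin plus 0.02% arabinose. Give the third biotin and no avidin, as a viability check.
3. Streak all four mutants, the wild type and the empty vector on each.
4. **Make your decision from the first plate**, provided the wild type grows well there and the vector does not. If the wild type needs arabinose, work up from zero and use the least that suffices.

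A mutant that grows only when induced is your leading candidate, since that behavior fits loss of the nucleophile. One that fails on both biotin-free plates but grows with biotin also qualifies. If all four grow uninduced, reduce expression with glucose or a lower-copy vector and recheck the wild type before dismissing any serine.

Next, purify the candidate and confirm that it is folded, because instability can produce the same growth pattern. Compare it with the wild type over a range such as 3 to 100 nM enzyme. A single high concentration could hide the defect again.

Finally, crystallization keeps concentrated protein with substrate for days, so slight activity could still destroy your ligand. Evidence on how often nucleophile mutants retain activity is thin, and yours may be entirely inactive. Incubate the complex at your intended concentration for the expected crystallization time, and check by mass spectrometry that the ester survives.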